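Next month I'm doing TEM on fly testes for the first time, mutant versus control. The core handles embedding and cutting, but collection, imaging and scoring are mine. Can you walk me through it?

Talk to the core first and use their fixative recipe, since fixation largely decides the result. A typical one is 2.5% glutaraldehyde, often with 2% paraformaldehyde, in 0.1 M cacodylate or phosphate buffer at pH 7.2 to 7.4. Use fresh EM grade reagents in a hood, and remember that cacodylate contains arsenic.

Collect 10 to 15 males per genotype, reared together and matched for age, ideally one to three days old. Check some siblings by phase contrast so you know which stage goes wrong. Dissect in PBS, holding the tract by the accessory glands, and move each pair into fixative within a minute or two. Fix for one to two hours at room temperature, then overnight at 4°C, and hand them over in buffer. Testes stick inside pipette tips, so transfer them in a droplet between forceps, and never let them dry.

Ask for flat embedding and roughly 70 nm transverse sections through the straight middle region, checking the position on toluidine blue semithin sections first. This gives many cysts in cross section. For nuclei, acrosomes or basal bodies, request the basal end too, including longitudinal cuts. Section at least three males per genotype and keep spare blocks.

Image controls first. Take an overview, then whole cysts at about 2,000 to 5,000 times and axonemes at 30,000 to 50,000 times. Expect up to 64 spermatids per cyst, each with a 9+9+2 axoneme when mature and two mitochondrial derivatives, the major one containing dark paracrystalline material. After individualization, each has its own membrane and very little cytoplasm. Shared cytoplasm is normal earlier, so compare matching stages. Mature cysts lie centrally and have dark major derivatives, but darkening starts before individualization, so check how often these criteria admit unfinished cysts in controls.

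Score coded images, aiming for ten or more cysts per male, and take every transversely cut cyst to avoid picking the dramatic ones. Record spermatids per cyst, intact axonemes, mitochondrial abnormalities and individualization. In mature cysts, score membrane enclosure and cytoplasm removal separately, since enclosed spermatids can retain excess cytoplasm. Do this even in fertile males with normal actin cones, because failed and normal cysts can share a testis. Skip oblique profiles, whose smeared microtubules mimic defects, and use one section per level to avoid recounting cysts. Report the fraction of defective cysts per male. For statistics, your n is the number of males.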